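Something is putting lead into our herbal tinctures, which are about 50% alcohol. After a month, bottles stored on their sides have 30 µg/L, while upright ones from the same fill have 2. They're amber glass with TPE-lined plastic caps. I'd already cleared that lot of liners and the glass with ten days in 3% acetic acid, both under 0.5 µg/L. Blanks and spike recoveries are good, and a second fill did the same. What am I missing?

My best bet is still the liners. Some TPEs release far more lead into 50% ethanol than into acetic acid, so your test didn't clear them for tinctures. Alcohol may extract lead bound in organic additives, though the mechanism is uncertain.

Soak these separately in 50% ethanol for ten days at 40 °C, with a blank:

- Test liners alone. If they release lead, change to PTFE-faced ones.
- Test bare caps, since tincture may creep behind the liner and reach pigmented plastic. If positive, use unpigmented caps.
- Test bottles on their sides with known clean closures. Lead here suggests neck contamination or decoration, so change bottles.

Digesting a liner and cap gives a quicker pointer. If everything is clean, repeat the soaks in tincture, whose plant acids and tannins can mobilise lead. Meanwhile, store stock upright and hold the sideways bottles. Test future liners in both acid and ethanol, judging each element by its higher result.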